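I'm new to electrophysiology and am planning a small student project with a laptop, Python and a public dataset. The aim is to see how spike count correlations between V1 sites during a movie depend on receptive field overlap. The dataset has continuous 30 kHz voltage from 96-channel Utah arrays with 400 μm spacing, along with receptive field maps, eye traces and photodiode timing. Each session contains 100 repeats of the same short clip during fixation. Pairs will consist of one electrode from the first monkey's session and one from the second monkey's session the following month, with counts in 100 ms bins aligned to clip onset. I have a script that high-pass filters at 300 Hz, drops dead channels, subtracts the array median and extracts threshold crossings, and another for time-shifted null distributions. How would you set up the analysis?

Because your paired electrodes come from different monkeys, the movie is essentially all they share. Their counts can correlate because both sites respond to the same events, which is called signal correlation. They cannot share the trial-to-trial fluctuations, called noise correlation, that "spike count correlation" often means. Your design can therefore ask whether sites viewing the same part of the movie respond alike. Matching repeat 17 in one animal to repeat 17 in the other has no special meaning, and single-trial noise only dilutes the answer.

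This pairing also removes some usual worries. Two electrodes cannot pick up the same neuron, and subtracting each array's median cannot inject common electrical noise across animals. The photodiode should align responses far more precisely than your bins require, and the eye traces let you exclude broken fixations.

What you may be short of is movie. A hundred repeats should give clean averages, but a five-second clip would supply only 50 bins, and more repeats would add no new scenes. A few cuts or brightness changes could drive all sites together, so even pairs without overlap might beat your time-shifted null. The trend with overlap is therefore more informative than the number of significant pairs. Overlap itself could also be scarce, since each array covers a small patch of visual field and the two patches may not meet. Only the maps can settle that.

Start by plotting both sets of receptive fields in degrees from fixation, and use within-array pairs instead only if the two sets barely overlap. Otherwise, keep your pairs and preprocessing, average each electrode's binned counts across repeats, and correlate those average time courses. Plot signal correlation against overlap, and compare the slope with slopes from your null script, shifting one monkey's whole array together because pairs sharing an electrode are not independent.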